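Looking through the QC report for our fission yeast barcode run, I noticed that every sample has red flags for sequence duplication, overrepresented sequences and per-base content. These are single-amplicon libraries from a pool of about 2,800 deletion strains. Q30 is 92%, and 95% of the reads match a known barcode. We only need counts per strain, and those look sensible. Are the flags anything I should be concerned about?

No, those flags are expected for barcode sequencing, and your run looks good. The QC software assumes a library of randomly fragmented DNA, so a single amplicon almost always fails these three checks.

- Duplication is high because you are reading about 2,800 barcodes over and over. Those repeats are your counts, so don't deduplicate by sequence.
- Overrepresented sequences are your more abundant barcodes and their shared flanks.
- Per-base content is skewed because the reads have identical bases in the constant regions.

The figures that matter are the 92% Q30 and the 95% of reads matching known barcodes. Together they show that base calling was sound and that little of the run went to primer dimers or other unwanted products.

Go ahead with the counts you have. As part of the usual analysis, confirm that replicates agree on a log scale and set aside strains with fewer than about 30 reads in the starting sample, since their fold changes will be noisy. Keep this report as a baseline for future runs, where a fall in the match rate or the number of strains detected would be a more useful warning.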